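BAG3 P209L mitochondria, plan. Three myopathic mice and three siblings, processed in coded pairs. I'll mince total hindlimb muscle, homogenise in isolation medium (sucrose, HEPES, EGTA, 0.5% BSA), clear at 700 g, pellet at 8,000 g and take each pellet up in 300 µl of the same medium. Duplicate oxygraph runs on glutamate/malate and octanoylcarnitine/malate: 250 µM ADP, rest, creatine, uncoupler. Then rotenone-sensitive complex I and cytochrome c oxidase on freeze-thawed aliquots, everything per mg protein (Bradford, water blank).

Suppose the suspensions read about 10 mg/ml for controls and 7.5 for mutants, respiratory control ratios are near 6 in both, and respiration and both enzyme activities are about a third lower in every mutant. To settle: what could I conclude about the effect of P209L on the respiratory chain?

Let's follow what reaches the Bradford tube. Diseased muscle might contribute more contaminating protein to a crude pellet, lowering every specific activity together. That is possible, but we would need about 50% more protein per mitochondrion, and we have a definite contaminant to account for first.

The resuspension medium contains 0.5% BSA, or 5 mg/ml, which a water blank doesn't subtract. Assuming BSA standards and a small pellet volume, our readings of 10 and 7.5 become roughly 5 and 2.5 mg/ml of muscle protein. Each nominal milligram is therefore half sample in controls and a third sample in mutants. Identical mitochondria would show two-thirds of the control activity, matching the whole deficit in every assay. Respiratory control ratios escape this error because protein cancels, and they show good coupling in both groups.

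We couldn't conclude that P209L impairs the respiratory chain, since corrected activities would be about equal. What differs is recovered protein, roughly halved, which could reflect less muscle, fewer mitochondria or poorer extraction. We should blank against the medium and recalculate, or preferably measure protein after a BSA-free wash, then check activities against citrate synthase and yield against muscle mass.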